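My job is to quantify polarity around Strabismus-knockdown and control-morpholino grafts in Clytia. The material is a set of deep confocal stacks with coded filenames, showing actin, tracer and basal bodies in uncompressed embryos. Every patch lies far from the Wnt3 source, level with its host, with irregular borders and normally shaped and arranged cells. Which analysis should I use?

The coded filenames dispose of observer bias. Still, these are insertions, and inserted material can do things unrelated to its intended specificity, much as antibodies stick to mast cells whatever they were raised against. A Clytia graft can set up an aboral pole without any knockdown, probably by pulling on its surroundings. But that goes with incomplete integration: a protrusion, a rosette, a collar of elongated cells. These patches are level and blend in, which is exactly when comparison with control grafts is informative.

I'll use them all and do the standard analysis, taking angles from apical centroid to basal body and listing offsets under 1 µm as unpolarised. Then I'll compare circular means by embryo, looking for aboral reversal with unchanged oral and lateral neighbours.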